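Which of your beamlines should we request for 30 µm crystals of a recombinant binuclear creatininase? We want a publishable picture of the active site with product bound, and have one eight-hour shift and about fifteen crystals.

Request a tunable microfocus macromolecular beamline with a 10 to 30 µm beam and a sample changer. I can't name the station without knowing the facility, so confirm that with the user office.

1. Soak most crystals in cryoprotectant containing near-saturated creatine, keeping two or three unsoaked for comparison.
2. Raster-centre and screen them all, allowing about two hours.
3. Collect 360° in 0.1° images near 12.7 keV from the best, staying below about 5 MGy and aiming for 2 Å or better. If they fade, merge wedges from several.
4. Check the ligand density immediately, remembering that the reaction is reversible.
5. Reserve time for a fluorescence scan and anomalous data from one crystal just above and below the zinc edge (9.66 keV), since recombinant protein can carry host metals such as manganese that pass for zinc in refinement. An anomalous peak that stays strong below the edge indicates another metal, which fluorescence helps name.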